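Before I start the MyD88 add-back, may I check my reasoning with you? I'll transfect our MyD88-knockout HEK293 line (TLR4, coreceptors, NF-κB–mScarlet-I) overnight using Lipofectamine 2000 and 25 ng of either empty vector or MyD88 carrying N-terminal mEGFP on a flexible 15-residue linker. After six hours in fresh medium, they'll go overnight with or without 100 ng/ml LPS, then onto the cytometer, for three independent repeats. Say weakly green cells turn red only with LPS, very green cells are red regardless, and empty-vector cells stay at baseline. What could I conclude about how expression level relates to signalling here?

Following the signal from the plasmid onwards, each mEGFP is made attached to MyD88, so green intensity is a reasonable proxy for adaptor abundance. The fusion must then join a signalling complex, where a bulky tag could interfere. However, a serious obstruction would prevent weakly green cells from responding to LPS. They respond while empty-vector cells do not, so the fusion works, even if its efficiency is not necessarily identical to untagged protein.

Further along, mScarlet accumulates, so red records earlier signalling too. Could it be left over from transfection stress? That would have to activate the bright cells strongly while leaving even the most heavily transfected empty-vector cells at baseline, which is unlikely. Concentration-driven assembly through MyD88's death and TIR domains explains the pattern much better.

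You can conclude that low expression restores LPS-dependent NF-κB signalling, whereas high expression activates the pathway without LPS, most likely through spontaneous assembly. Plot red against green for both treatments, locate where unstimulated cells begin turning red, and use a fixed green-positive gate below that point for later comparisons. That defines your inducible window, although it does not tell you how those levels compare with endogenous MyD88.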